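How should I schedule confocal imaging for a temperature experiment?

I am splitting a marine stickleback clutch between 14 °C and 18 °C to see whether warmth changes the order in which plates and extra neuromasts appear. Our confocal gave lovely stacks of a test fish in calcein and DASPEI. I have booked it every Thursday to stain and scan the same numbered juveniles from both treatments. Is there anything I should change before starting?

Best answer: Keep your numbered fish for calcein alone, and use new animals whenever you want neuromasts. Sticklebacks given DASPEI repeatedly are said to stain unreliably, and a confocal cannot recover a label that never entered the cells. Your design adds a further risk. If cold fish develop more slowly, they will reach each stage after more dye baths, so missed neuromasts could look like a temperature effect.

At each temperature, give the numbered group 0.2% calcein for 10 minutes weekly. Use their plates to decide when to pull a few unstained siblings. Give those calcein too, then 0.025% DASPEI for 15 minutes a day or two later. Rinse, scan and remove them from the experiment. Confirm that your settings distinguish the two signals.

Compare neuromast positions on plated and unplated segments at matching plate counts. You will be inferring the order across fish.

Nobody has put a size on this warning, and other labs' experience varies. To check yours, run some spare fish through every Thursday's DASPEI bath and compare them with first-time siblings at the same stage.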